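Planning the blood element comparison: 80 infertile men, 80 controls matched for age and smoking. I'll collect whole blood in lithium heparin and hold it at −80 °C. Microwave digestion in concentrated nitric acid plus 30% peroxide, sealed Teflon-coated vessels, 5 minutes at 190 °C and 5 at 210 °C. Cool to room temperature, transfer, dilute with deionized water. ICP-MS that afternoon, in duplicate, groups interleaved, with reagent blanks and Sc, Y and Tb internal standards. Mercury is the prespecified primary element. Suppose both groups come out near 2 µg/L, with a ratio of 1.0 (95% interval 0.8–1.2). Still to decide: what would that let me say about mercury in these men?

Mercury is volatile, so could the digestion lose enough to flatten a real difference? That would need hot venting, open heating or conditions that reduce it to the metal. Here the vessels stay sealed until they reach room temperature, and nitric acid with peroxide holds mercury as dissolved Hg(II). Uptake by the fluoropolymer walls is minor in strong acid over so short a run, and the digests are measured the same afternoon. This is a standard way to prepare blood for total mercury. Any small proportional loss would also affect both groups alike and cancel in the ratio, so there is no reason to discount the result.

A level near 2 µg/L is ordinary for adults who eat some fish and is comfortably measurable by ICP-MS. Interleaving keeps instrument drift from favouring either group. Whole blood mainly reflects exposure over the past few months, largely to methylmercury.

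The interval sets the limits of the claim: the infertile men's level could be about 20% lower or higher, roughly 0.4 µg/L either way, but larger differences are poorly supported.

I could report that total blood mercury was about 2 µg/L in both groups, with no evidence of a difference between infertile men and controls matched for age and smoking. At these background exposures, the data argue against the infertile group having blood mercury more than about 20% higher.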